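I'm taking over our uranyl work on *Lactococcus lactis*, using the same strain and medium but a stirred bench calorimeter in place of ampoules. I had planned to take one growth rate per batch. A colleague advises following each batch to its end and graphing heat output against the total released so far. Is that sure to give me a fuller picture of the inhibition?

Yes, for seeing what happens after early growth. Uranyl barely changes this strain's initial rate but lowers its second heat peak, so my original plan would nearly miss the inhibition. A bigger vessel doesn't remove that blind spot. The graph won't tell me the cause.

I'll record replicated treated and vehicle batches back to near baseline, subtract cell-free runs, and overlay heat flow against cumulative heat. Keeping time traces for lag, I'll compare the initial slope and every peak's height and position with the controls.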